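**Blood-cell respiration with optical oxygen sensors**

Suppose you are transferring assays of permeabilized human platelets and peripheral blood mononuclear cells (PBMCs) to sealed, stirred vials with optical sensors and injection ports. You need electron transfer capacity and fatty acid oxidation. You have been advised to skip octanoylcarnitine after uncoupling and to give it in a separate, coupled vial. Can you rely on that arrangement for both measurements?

Yes, use it as your default. In both cell types, 0.5 mM octanoylcarnitine after uncoupling may decrease flux, and a different sensor gives no reason to expect otherwise. Skipping it removes that possible source of underestimation, even though the cause is unresolved. The result is capacity on the substrates supplied. Platelets reach a higher rate on a fuller mixture that includes glycerophosphate and early octanoylcarnitine.

1. Divide the permeabilized sample between two vials, so that both measurements describe the same preparation.

2. Add 5 mM pyruvate, 2 mM malate, 1 mM ADP and 10 µM cytochrome c to the capacity vial. This establishes ADP-stimulated, NADH-linked respiration.

3. Titrate CCCP until oxygen consumption stops rising, so that ATP synthesis no longer limits the rate.

4. Inject 10 mM glutamate and 10 mM succinate to broaden the electron supply. If you also give platelets glycerophosphate, titrate CCCP again, because they then need more to reach their maximum.

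5. Record the steady rate as capacity and name the substrates. Add no octanoylcarnitine here, since completing the customary series could leave you with a lower reading.

6. Give the other vial 1 mM ADP and then 0.1 mM malate, and record the rate. This is the background to be subtracted.

7. Add 0.5 mM octanoylcarnitine and then 10 µM cytochrome c, keeping this vial free of uncoupler. Early addition is suitable because, in PBMCs and platelets, ADP-stimulated rates on pyruvate and malate are similar with or without it.

8. Subtract the rate in step 6 from the rate after cytochrome c, so that respiration on malate alone is not counted. Log the difference as fatty acid oxidation beside the capacity from step 5.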